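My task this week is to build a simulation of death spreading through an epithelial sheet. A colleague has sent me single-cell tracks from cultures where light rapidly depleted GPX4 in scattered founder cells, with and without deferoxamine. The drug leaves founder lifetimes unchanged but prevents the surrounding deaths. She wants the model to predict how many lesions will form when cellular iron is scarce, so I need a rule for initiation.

The tempting first move is to make initiation independent of iron, perhaps after trying longer drug exposure. But deferoxamine mostly remains outside cells, and can halt propagation without protecting founders even when given hours early. I will request founder-only death curves with cell-permeable 2,2′-bipyridyl, held at 100 µM from before the light until filming ends. If founders are rescued, my initiation rule needs an iron term. Labs have not all seen this distinction, so I want vehicle and deferoxamine rerun alongside it before I commit to the model.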